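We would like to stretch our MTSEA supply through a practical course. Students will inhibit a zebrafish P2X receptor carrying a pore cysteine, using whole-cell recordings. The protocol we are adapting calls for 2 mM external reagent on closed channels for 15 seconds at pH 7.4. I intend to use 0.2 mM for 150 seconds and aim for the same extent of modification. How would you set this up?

Find out how the rate responds to dilution before fixing that time. Your conversion assumes that a tenth of the reagent works a tenth as fast. At a pore cysteine in closed rat TRPV1, raising pH to cut the active, charged MTSEA at least tenfold only halves the rate. My bet is that the reaction there is running near its ceiling. Your receptor may differ, but if it responds as weakly, 150 seconds would be several times longer than you need.

1. Prepare 2 and 0.1 mM MTSEA just before use, and confirm pH 7.4 with a meter.

2. Scavenge reagent that crosses the membrane. One option is 40 mM L-cysteine in intracellular solution made that day.

3. Give timed exposures to closed channels, washing before each ATP test pulse so that reversible block is not counted. Alternate with reagent-free sweeps to correct for rundown.

4. Fit the remaining current against cumulative exposure with an exponential, obtaining τ at each concentration.

5. Compare the two values, which is the step that decides your protocol. If dilution lengthens τ about 20-fold, proportionality holds across this range and 150 seconds is right.

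6. If the change is much smaller, my first try would be a straight line of τ against 1/C, where C is concentration, with the intercept left free. That gives τ ≈ τmin × (1 + K/C), where τmin is the intercept and K is the slope divided by the intercept. Total concentration will do, since your pH is constant.

7. Predict τ at 0.2 mM and then measure it. Any two points make a line, so this third one is the real test.

If the prediction fails, move to a range where rate is proportional to concentration and calibrate there. If it holds, give the students an exposure of 15 seconds × τ(0.2 mM)/τ(2 mM).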